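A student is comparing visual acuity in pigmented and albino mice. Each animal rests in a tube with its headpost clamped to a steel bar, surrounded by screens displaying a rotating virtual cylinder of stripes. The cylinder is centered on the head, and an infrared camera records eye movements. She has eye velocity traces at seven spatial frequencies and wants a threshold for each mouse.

**1. Most people would first plot the following response against spatial frequency and fit its decline. Is that appropriate?**

Yes. She should remove the fast resetting eye movements and divide slow-phase eye velocity by stimulus velocity to obtain gain. She can then fit a logistic to the falling side of each curve and compare half-maximum thresholds between groups.

**2. When can centering a cylinder on the head disturb such a measurement?**

Trouble can arise when the cylinder rapidly follows a freely moving mouse. A shift enlarges the stripes on one side, which may resemble looming. The mouse flinches, thereby shifting the cylinder again. The evidence is qualitative, but on such rigs it is sensible to slow the recentering and tune it on live animals until the bouts stop.

**3. Does she need that precaution?**

No. The headpost is clamped, so the head and cylinder center stay in place. Eye movements do not shift the center, and the loop cannot form. Smoothing a constant position would change nothing, so she should proceed with the ordinary analysis.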